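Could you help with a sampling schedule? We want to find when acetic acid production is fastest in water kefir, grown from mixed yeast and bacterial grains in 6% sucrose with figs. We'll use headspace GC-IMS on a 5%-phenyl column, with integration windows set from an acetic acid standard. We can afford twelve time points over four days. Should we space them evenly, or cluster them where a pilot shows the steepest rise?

Either schedule trusts that whatever grows inside a window is the substance used to draw it. When a process generates many products at once, another can enter that window and give a perfectly plausible curve.

Your culture may produce ethyl acetate and diacetyl. In milk kefir, that pair can account for three apparent acetic acid peaks, even though the acid can remain undetected at 700 mg/L. If water kefir behaves similarly, your pilot would steer the sampling toward the burst of ester production, and you could miss the period you care about. I can only suspect this in your drink, and some labs separate the compounds on the same column type, so make the pilot test it.

First inject the three compounds and ethanol separately, and see which enter your windows. If diacetyl does, try a polar column or a drift tube at roughly 120 °C, then map all four again. Assay acetic acid independently throughout the pilot, and run a comparable low-yeast ferment containing at least the highest concentration you find. Spiking an early sample to that level at matched pH also serves. If the peaks fail to appear or grow, use the independent assay for the acid time course. Cluster your twelve points around the rise in whichever measurement you have verified, keeping a few for the beginning and end.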